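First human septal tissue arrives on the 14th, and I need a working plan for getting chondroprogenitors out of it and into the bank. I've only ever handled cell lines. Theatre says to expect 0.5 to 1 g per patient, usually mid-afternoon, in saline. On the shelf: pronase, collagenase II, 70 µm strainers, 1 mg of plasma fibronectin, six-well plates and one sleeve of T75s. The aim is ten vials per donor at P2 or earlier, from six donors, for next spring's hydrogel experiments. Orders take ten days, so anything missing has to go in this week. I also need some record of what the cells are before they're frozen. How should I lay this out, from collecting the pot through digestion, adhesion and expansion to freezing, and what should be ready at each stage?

I'd digest overnight, select on fibronectin next morning and freeze pooled colonies at P2, roughly three to four weeks later. About half of fresh septal cells can stick, so adhesion alone may enrich little. Labs differ on this, so count attachment in your first preps.

1. This week, order whatever you lack: DMEM/F12, one batch of FBS, antibiotics, amphotericin, ascorbate-2-phosphate, FGF-2, PBS with and without calcium/magnesium, Accutase, DMSO, scalpels, filters, cryovials, a freezing container, 30 T175s, more T75s, flow antibodies and mycoplasma tests. Confirm consent, ethics, biosafety approval and nitrogen space.

2. On collection day, coat two plates overnight at 4°C with 10 µg/mL fibronectin in PBS with calcium/magnesium, 1 mL per well. Bring the pot back cool and log donor code, age and times. Late tissue keeps overnight in medium at 4°C.

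3. Wash in antibiotic PBS, scrape off all perichondrium to limit fibroblasts, weigh and mince to 1 mm. Give it 2 mg/mL pronase for an hour at 37°C, wash, then rock for 14 to 16 hours in 10 mL of filtered 1 mg/mL collagenase in medium with 5% FBS.

4. Strain, spin at 400 g for five minutes, wash and count, expecting a million or more cells. Seed 200, 500, 1,000 and 2,000 per well serum-free, so some wells give separate colonies. After 20 minutes at 37°C, rinse gently and add medium with 10% FBS, antibiotics, 50 µg/mL ascorbate-2-phosphate and 5 ng/mL FGF-2. Grow and bank unsorted cells too, as they may serve your hydrogels equally well. Freeze spare digest as insurance.

5. Feed three times weekly, using amphotericin for the first week only. Count and pool colonies at 8 to 12 days, before they merge. Seed about 5,000 cells/cm² into T75s (P1), then four T175s (P2), harvesting at 80% confluence.

6. Record photographs, colony efficiency, population doublings, viability, mycoplasma status and flow for CD73, CD90, CD105, CD49e, CD34 and CD45. Markers won't prove progenitor identity, since unselected cells gain them in culture too. Also test a few clones for sustained growth, and start three-week TGF-beta3 pellets alongside unsorted and unattached cells at the same passage.

7. Freeze 500,000 cells per vial in FBS with 10% DMSO at 1°C per minute, transferring to nitrogen next day. Make an extra vial to test-thaw.

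If possible, rehearse on abattoir cartilage before the 14th.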